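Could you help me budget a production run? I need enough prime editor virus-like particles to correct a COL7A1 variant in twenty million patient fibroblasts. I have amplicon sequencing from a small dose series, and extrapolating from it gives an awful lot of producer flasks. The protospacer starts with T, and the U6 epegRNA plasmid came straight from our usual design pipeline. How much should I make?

Your dose curve comes from a brief pulse of preloaded editor, in which guide tends to be limiting. Pipelines commonly prepend a G for U6 transcription, and in particles that 21-nucleotide spacer can cut editing roughly three- to fivefold at some targets. Check your plasmid before budgeting. If the G is there, rebuild with exactly 20 nucleotides, keeping the native T in one version and replacing it with G in another. Evidence covers few targets, so compare both with your original at matched, subsaturating particle doses. Size production from the winner's curve.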